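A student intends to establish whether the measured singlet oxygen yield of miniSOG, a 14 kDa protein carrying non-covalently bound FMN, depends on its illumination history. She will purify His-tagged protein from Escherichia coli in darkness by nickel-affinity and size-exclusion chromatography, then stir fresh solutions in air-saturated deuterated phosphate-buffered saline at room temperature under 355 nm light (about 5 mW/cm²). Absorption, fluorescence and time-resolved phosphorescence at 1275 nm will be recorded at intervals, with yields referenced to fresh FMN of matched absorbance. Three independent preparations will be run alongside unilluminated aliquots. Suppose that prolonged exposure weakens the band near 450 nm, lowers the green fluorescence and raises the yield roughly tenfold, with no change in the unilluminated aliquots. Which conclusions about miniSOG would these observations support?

In miniSOG, light drives bound FMN into a triplet state that can transfer energy to oxygen. Electron transfer from nearby residues competes with this, keeping the fresh protein's yield low. Illumination can oxidise those residues and also degrade the flavin.

The weaker 450 nm band and fluorescence indicate that the chromophore is being altered. Could bleaching merely inflate the calculated yield? Referencing to FMN matched at 355 nm at each interval accounts for changing absorption, while time-resolved detection separates signal amplitude from singlet oxygen lifetime. Residual errors would be far smaller than tenfold. The unchanged dark aliquots exclude simple ageing.

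The observations therefore support the conclusion that miniSOG's measured yield depends strongly on illumination history, with light converting the sample into a more efficient sensitiser at 355 nm. The higher value belongs to the phototransformed material, so yields for native miniSOG should come from fresh samples at minimal dose. The contributions of residue oxidation, flavin release and photoproducts such as lumichrome remain open.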